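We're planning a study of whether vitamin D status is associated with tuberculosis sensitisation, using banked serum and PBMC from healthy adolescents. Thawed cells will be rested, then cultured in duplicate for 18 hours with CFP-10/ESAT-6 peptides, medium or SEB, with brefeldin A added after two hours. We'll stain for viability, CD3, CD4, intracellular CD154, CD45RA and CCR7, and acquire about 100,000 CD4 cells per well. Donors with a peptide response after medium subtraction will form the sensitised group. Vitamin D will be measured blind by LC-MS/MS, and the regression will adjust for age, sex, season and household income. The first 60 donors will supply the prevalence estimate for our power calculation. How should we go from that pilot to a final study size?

Your pilot can only size the study if its responders are truly sensitised, and I doubt that CD154 alone will establish that, although labs report mixed results on whether it overcounts responders. Some CD4 cells contain CD154 without antigen stimulation, and intracellular staining after sixteen hours of brefeldin A can give a background comparable to a modest CFP-10/ESAT-6 response. Subtraction removes the average background but leaves its variation. If background were 0.1%, each well would contain about 100 positive events, and the difference between duplicate means would fluctuate by about ten from counting alone. Accepting any positive difference could then classify about half of unsensitised donors as responders. That would inflate prevalence and dilute any vitamin D association, leaving the study underpowered.

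CD45RA and CCR7 help by showing whether the events look naive, but memory cells contribute background too, and SEB only shows that the cells can respond. BCG vaccination is not a concern because the vaccine lacks both antigens. Blind LC-MS/MS and your covariates are reasonable, so the main weakness is the outcome definition.

Before running the pilot, add IFN-γ to the intracellular stain and count cells expressing both it and CD154, which should lower background sharply without using more PBMC. Also fix a positivity rule in advance, such as at least three times the medium frequency and ten excess events per 100,000 CD4 cells in both duplicates. Then, for 80% power at two-sided 5% significance, calculate the total as 7.85 divided by p(1 − p)d², where p is prevalence and d is the smallest worthwhile vitamin D difference in standard deviations. Sixty donors leave p uncertain by about twelve percentage points, so use the confidence limit farther from 50%. With p and d both 0.3, you would need about 415 evaluable donors, or about 460 if your covariates explain a tenth of the variation in sensitisation.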